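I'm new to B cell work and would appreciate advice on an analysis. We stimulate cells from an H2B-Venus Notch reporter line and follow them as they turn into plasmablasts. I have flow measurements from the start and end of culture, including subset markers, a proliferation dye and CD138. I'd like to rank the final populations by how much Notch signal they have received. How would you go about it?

I would hold off on ranking them by Venus. Adjusting for proliferation seems sufficient for a stable histone fusion, but it can place the descendants of strongly signaled cells at the bottom.

Your most useful check is to hold division number constant. Select one dye peak, slice it by CD138 intensity, and count the proportion below a fixed Venus threshold in each slice. Expect more dim cells as differentiation advances.

Then revisit your starting samples. If marginal zone cells form two peaks, separate them at the trough and record the percentage dim and the bright median. Typically about half are dim, though they express plenty of Hes1 and look more poised to become plasmablasts.

Follow up with Hes1 or Dtx1 measurements on sorted fractions, treating these as supporting evidence because neither responds solely to Notch.

Whether differentiation actively removes Venus remains unsettled. You can investigate by growing bright and dim founders apart and asking whether background-subtracted signal falls by more than half per division, using only generations predicted to remain detectable.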